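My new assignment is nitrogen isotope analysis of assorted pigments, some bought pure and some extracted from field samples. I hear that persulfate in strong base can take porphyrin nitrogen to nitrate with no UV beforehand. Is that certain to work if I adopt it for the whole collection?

For pure vanadyl octaethylporphine, yes: 0.05 M K2S2O8 in 0.5 M NaOH converts nearly all the nitrogen. Pure chlorin standards also give reproducible δ15N unirradiated, but I can't assume full conversion for other pigments, extracts or heavy loads.

I'll split each of those at working load, give half the aliquots 6 h of UV in dichloromethane, then dry and digest everything together with blanks for each set. The pure vanadyl compound skips the lamp now. Everything else keeps it until corrected nitrate yield and δ15N both match within my required precision.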